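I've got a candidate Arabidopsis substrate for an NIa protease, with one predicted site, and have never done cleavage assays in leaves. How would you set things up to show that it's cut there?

I'd coexpress substrate and protease in Nicotiana benthamiana by agroinfiltration, comparing wild type with a mutant whose P1 glutamine, just before the predicted cut, is changed to alanine. Test each against active NIa protease and an inactive version with the catalytic cysteine changed to alanine (C151A in TEV).

Check the mutant sequence before cloning. Plum pox and turnip mosaic proteases favour valine at P4 and a small residue after the cut, so if P5 is also valine, the new alanine may allow cutting one residue upstream, giving indistinguishable bands. In that case, also test a mutant with alanines at both P2 and P1. TEV has different recognition rules.

Put different tags on the substrate's ends, such as HA and GFP, so that both fragments are identifiable and ideally above 15 kDa. Avoid masking targeting signals, and give the protease its own tag. Include a known substrate as a positive control.

Resuspend each strain in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave for two hours. Mix to a final OD600 of about 0.3 each, plus P19 at 0.1. Infiltrate expanded leaves of four to five week old plants, with all combinations on one leaf and at least three plants.

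Harvest at two days, before any necrosis. Grind frozen discs and heat them straight away in SDS sample buffer to prevent cutting in the extract, then blot for each tag.

You want fragments of the predicted sizes only with wild type and active protease. If the substrate just disappears, try 50 µM MG132 for the last six hours to stabilize fragments. To establish the exact bond, purify the C-terminal fragment for N-terminal sequencing or mass spectrometry.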